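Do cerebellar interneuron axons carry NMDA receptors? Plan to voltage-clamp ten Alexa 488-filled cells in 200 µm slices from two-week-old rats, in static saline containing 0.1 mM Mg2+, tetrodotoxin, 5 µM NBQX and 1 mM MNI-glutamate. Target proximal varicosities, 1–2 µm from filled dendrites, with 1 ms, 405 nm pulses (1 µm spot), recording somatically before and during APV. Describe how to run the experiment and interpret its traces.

A somatic electrode collects current from both axon and dendrites, so localisation depends entirely on where the glutamate goes. With a diffusion coefficient of roughly 0.4 µm²/ms, it travels 1–2 µm in about 0.5–3 ms. NMDA currents take around 10 ms to rise, so latency will barely distinguish the two sources.

Dilution would have to keep dendritic receptors essentially unoccupied. If a pulse converts a third to a half of the cage, the spot contains roughly 300–500 µM glutamate. One-photon photolysis also releases it above and below the focus, so a dendrite 1–2 µm away could see roughly 10–50 µM for several milliseconds. At a binding rate near 5 per µM per second, 20 µM for 5 ms occupies around 40% of sites. Uptake will trim this, but is unlikely to eliminate it over such distances. Low magnesium lets these receptors conduct, and at roughly 3 pA each, a few open dendritic channels could supply the whole response. Accumulation in the static bath matters much less, since each flash converts only femtolitres.

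The planned recordings will therefore probably show slow, APV-sensitive inward currents whether or not the axon has receptors. APV identifies the receptor but cannot locate it.

The experiment should instead target varicosities at least 10–20 µm from any dendrite or the soma, checked in three dimensions. Hold near −60 mV, supply glycine or D-serine, and use the weakest effective pulse. Map responses while stepping the spot off the axon, including bare sites equally far from the nearest dendrite, and measure the fall-off around a dendrite to confirm that the clearance is sufficient. Then apply APV and wash it out. Currents that peak on an isolated varicosity, fade within a few micrometres and reversibly disappear in APV support axonal receptors, especially with a local calcium rise. Currents that grow towards a dendrite indicate spillover.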